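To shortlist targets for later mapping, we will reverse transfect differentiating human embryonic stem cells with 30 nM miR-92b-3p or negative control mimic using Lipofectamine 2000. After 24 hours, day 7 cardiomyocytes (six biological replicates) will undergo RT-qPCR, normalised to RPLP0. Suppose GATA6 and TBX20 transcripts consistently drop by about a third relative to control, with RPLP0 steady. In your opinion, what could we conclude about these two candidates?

The comparison is with a negative control mimic at the same 30 nM, which matters because small RNA duplexes can compete for Argonaute and lipid transfection can stress cells. Could that general burden explain the drop? It would have to be much greater with miR-92b-3p, yet both groups receive the same lipid and RNA load, at an ordinary dose, for only 24 hours. Steady RPLP0 also argues against a broad collapse in expression. General disruption is therefore an unlikely explanation.

A fall of about a third, or roughly 0.6 of a PCR cycle, is typical of the modest repression that microRNAs produce, and consistency across six biological replicates makes it credible. The early sampling also fits an effect on transcript stability.

You could conclude that raising miR-92b-3p lowers GATA6 and TBX20 mRNA in these day 7 cardiomyocytes, and that both belong on the shortlist as candidate targets. Whether each responds through direct binding or through an upstream regulator is the question your planned mapping will address. I would take both forward.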